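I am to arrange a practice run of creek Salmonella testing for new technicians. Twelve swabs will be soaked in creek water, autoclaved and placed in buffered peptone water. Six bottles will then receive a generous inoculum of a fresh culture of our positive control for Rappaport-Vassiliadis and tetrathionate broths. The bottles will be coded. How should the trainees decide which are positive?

I would normally use both broths and call a double failure negative. That leans on two similar tests, whose agreement means little if something in the sample can escape both. Real creek swabs can hold Salmonella that neither broth recovers, possibly through stress, although it grows when the pre-enrichment is plated directly.

But that requires cells that the broths fail to grow. Autoclaving kills the wild population, and the only Salmonella left will be a healthy, abundant strain known to grow in both.

The ordinary workflow will do. After pre-enrichment, trainees will transfer 1 mL into 10 mL tetrathionate and 0.1 mL into 10 mL Rappaport-Vassiliadis, incubate for 20–24 hours, and streak each onto XLT-4. They will confirm suspects by agglutination and score bottles negative when neither broth yields Salmonella.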